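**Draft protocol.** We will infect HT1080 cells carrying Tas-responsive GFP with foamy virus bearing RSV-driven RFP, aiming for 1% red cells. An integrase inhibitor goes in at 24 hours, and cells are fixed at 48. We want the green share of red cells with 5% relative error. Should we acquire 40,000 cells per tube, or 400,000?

**Comments.** Secondary spread is the obvious concern, but the inhibitor covers that.

More important, green demands a step that red doesn't. A signal with its own expression requirements displays only some of the real positives. In mouse olfactory tracing, one reporter barely shows mitral neurons even when they are genetically tagged, possibly because it is silenced there.

Here green requires Tas, which starts from a weak internal promoter, while silent or defective genomes can still make RFP. The smaller collection would suffice if half the red cells turned green. Expect about 10%, leaving only 40 double positives. Tas-linked RFP would improve the overlap merely by hiding the rest.

1. Pilot the red fraction, f, and green share, p.
2. Acquire 400/(f × p) cells, provisionally 400,000.
3. Resize for each condition, since a 1% share needs four million.
4. Report red titer and share, because with this marker promoter inhibition mainly lowers the share.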